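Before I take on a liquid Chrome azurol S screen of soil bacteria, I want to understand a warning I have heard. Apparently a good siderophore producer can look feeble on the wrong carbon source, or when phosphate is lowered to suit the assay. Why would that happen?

The best carbon source differs between strains, so any single choice can hide producers. A pseudomonad can read negative on glucose, where it also grows less, though that doesn't establish the cause. Low phosphate can cost one rhodococcus up to two-thirds of its yield, perhaps through poorer growth or weaker buffering, although assay dilution and run differences could contribute to that gap.

I can proceed without settling the mechanism. I'll grow parallel cultures on 20 mM glucose and 30 mM succinate at full phosphate, dilute supernatants and blanks fivefold in water, and rank by each strain's best titer.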